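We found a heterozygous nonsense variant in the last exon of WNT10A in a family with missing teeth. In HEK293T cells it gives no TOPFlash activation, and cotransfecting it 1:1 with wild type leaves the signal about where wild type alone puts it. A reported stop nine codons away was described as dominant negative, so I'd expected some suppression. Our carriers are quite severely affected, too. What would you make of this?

My best bet is a loss-of-function allele, with no evidence so far of dominant negativity. A last-exon stop probably escapes nonsense-mediated decay, but truncation disrupts the C-terminal domain that helps bind Frizzled. The neighboring variant needn't behave identically, since a small shift in a truncated Wnt's endpoint can change how much protein accumulates and how well it inhibits. Whether that holds for WNT10A is uncertain, so compare the two proteins' levels. I'd also check whether the reported suppression required excess mutant.

Your assay could still miss an effect, most likely through reporter saturation or poor mutant expression. Titrate wild type into the linear range, hold it constant, and add mutant at 1:1, 1:3 and 1:5, balancing DNA with empty vector. Include the published variant and an unrelated secreted protein as a control for nonspecific competition. Blot lysate and medium with an antibody recognizing a region before both stops. If yours is much scarcer, that alone could explain the lack of suppression. If yours is expressed and only the published variant suppresses, the difference is probably real. If neither does, the comparison is inconclusive, and I'd try their conditions or a dental epithelial line. Suppression only at high ratios is weak evidence for an effect in heterozygotes.

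The severity would send me back to the genetics, because heterozygous WNT10A loss usually causes mild or no tooth agenesis, while severe disease is often biallelic. Look for a second allele in trans, especially p.Phe228Ile, which frequency filters can discard. Then check copy number and EDA, EDAR, LRP6, PAX9, MSX1 and AXIN2, and see what segregates with severity.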